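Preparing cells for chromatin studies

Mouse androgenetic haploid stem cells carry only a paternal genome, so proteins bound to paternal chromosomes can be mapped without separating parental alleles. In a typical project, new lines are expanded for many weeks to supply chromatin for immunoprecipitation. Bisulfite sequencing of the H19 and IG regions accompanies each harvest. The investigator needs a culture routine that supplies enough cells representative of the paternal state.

Establishment and expansion require different media. Grow the blastocyst outgrowth and first one or two passages in DMEM with 15% fetal bovine serum, because serum-free outgrowths fail to passage. Carry out all later expansion in serum-free N2B27. Feeders and a2i/LIF (1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF) remain constant from the day of plating.

Simply scaling up the starting medium lets methylation at both regions drain away, so late harvests misrepresent paternal chromatin. Other loci are not assured by this routine and need their own assays.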